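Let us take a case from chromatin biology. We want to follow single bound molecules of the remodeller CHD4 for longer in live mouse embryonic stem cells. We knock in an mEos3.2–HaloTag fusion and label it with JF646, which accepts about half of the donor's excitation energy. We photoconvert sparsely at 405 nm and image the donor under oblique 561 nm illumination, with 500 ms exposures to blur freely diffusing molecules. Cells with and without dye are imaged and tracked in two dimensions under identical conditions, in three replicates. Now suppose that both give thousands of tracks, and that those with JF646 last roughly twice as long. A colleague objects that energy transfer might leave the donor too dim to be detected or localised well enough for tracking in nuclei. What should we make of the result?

We notice first that the two numbers agree. If the acceptor takes half of the excitation energy, the donor spends half as long in its excited state and should bleach at about half the rate. It emits roughly the same total number of photons, spread over twice as many frames, so a doubling of track length is what we would expect.

Our colleague is right that each frame is dimmer. Halving the signal worsens localisation precision by a factor of about 1.4 when photon noise dominates, and about two when background dominates. For this to matter, though, spots would have to fall below the detection threshold or scatter beyond the distance allowed for linking them. With 500 ms exposures, a bound molecule concentrates its photons in one spot, while oblique illumination and sparse photoconversion keep the background low. An uncertainty of a few tens of nanometres, as a rough figure, could double and still be small beside the spacing between visible molecules.

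We can also ask which way the problem would push. Donors that were barely detectable would drop out of frames and give scarce, broken, shorter tracks. We instead have thousands of tracks that last longer, under identical imaging and analysis.

We can therefore accept the result. JF646 slows donor bleaching and lets us follow bound CHD4 for about twice as long, at a modest cost in precision per frame.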